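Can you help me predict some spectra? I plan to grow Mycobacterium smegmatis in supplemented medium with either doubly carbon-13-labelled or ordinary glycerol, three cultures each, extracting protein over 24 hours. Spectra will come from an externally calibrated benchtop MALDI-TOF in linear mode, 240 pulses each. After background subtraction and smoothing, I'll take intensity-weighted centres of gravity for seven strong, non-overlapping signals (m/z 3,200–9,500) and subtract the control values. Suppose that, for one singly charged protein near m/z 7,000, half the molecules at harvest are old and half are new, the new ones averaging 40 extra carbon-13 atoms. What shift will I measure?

Let's ride along with this protein. If it was made before the label arrived, it keeps its original carbon. If it was made afterwards, it drew on amino acids built partly from labelled glycerol and partly from other carbon. Early molecules get less label than later ones, but our average of 40 extra carbon-13 atoms already includes that. Extraction does not exchange its carbon, and old and new molecules are chemically alike, so they dissolve, crystallise with the matrix and ionise essentially equally. They enter the flight tube still in a one-to-one ratio.

Each carbon-13 adds 1.003 Da, so the average new molecule is 40.1 Da heavier and arrives slightly later. The instrument cannot separate individual isotope peaks, so could the blur mislead us? Broadening and symmetric smoothing redistribute intensity while preserving its centre of gravity, and any consistent peak asymmetry largely cancels against the control. External calibration might leave an error of roughly 1–2 Da, which is small beside the expected shift.

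We do need to count both populations. With an instrumental width of roughly 10–15 Da, we will probably see an old peak and a broader new one about 40 units higher, perhaps partly merged. Integrating only one would seriously change the result, but the signals are strong and free of neighbours, so we can use a window covering the whole envelope and keep the baseline beneath it.

We should therefore measure 0.5 × 40.1, or about +20 m/z units, which is +20 Da for this singly charged ion. A control centre of gravity at 7,000 will move to about 7,020, even if that position falls in the dip between the two humps.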